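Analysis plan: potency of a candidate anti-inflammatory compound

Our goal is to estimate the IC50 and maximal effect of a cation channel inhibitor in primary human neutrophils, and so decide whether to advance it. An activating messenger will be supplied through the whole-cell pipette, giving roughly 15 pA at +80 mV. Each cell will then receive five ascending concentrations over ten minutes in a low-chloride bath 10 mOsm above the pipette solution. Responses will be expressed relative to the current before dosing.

Potency will be fitted only from recordings made with an anion channel blocker continuously present. In dialyzed neutrophils, an LRRC8A-dependent conductance builds up despite mild hypertonicity, and chloride substitutes as bulky as gluconate permeate it. Because it would grow as the doses rise, a complete inhibitor could look partial and its IC50 could be distorted. Amphotericin perforated patch would avoid this, but cannot supply our messenger.

All baths will contain 100 µM NPPB, with 10–20 µM DCPIB as the fallback. We exclude tamoxifen for its delayed action and subsequent leaks. Gluconate will replace most internal and external chloride. Pipette ionic strength, computed as ½Σcz² from concentrations and valences, will stay near 150 mM, with no sugar substituted for salt. Proton current will be suppressed by 100 µM free Zn²⁺, and total zinc and calcium will be adjusted upward for gluconate binding.

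Before adopting the blocker, we will establish that it leaves the target current intact. If an external stimulus can open the channel, we will do this in perforated cells, watching for spontaneous NADPH oxidase activity.

The case for NPPB in gluconate is qualitative, so vehicle pilots will cover the entire period from break-in to final dose. Voltage steps will screen for an enlarging, outwardly rectifying component with immediate onset and no tail current. Decay above about +90 mV will add suspicion, but its absence will not count as a pass, nor will loss of inward current in NMDG. Each pilot will end in chloride bath, with unchanged free divalents and junction correction. An outward increase will signal incomplete block, and we will revise the recipe unless the residue is negligible against the smallest responses.

We will then normalize each response to its predose value, account for rundown with time-matched vehicle cells, and fit remaining fraction = 1 − E × Cⁿ/(IC50ⁿ + Cⁿ), where C is concentration, E is maximal inhibition and n is the Hill coefficient.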